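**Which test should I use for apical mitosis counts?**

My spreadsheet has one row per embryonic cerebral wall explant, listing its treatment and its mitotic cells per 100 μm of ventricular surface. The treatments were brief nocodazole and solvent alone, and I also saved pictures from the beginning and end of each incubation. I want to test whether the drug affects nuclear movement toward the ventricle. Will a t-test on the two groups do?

**Best answer:** A quick t-test could label a change in tissue shape as a migration defect. Short nocodazole exposure can leave the wall thinner and its ventricular surface about 1.2–1.3 times as long, enough to reduce density by around one fifth. Experience varies among labs, so consult your pictures. Measure the curved surface between identical landmarks and compute s = (treated end/beginning length) / (solvent end/beginning length). Add a column containing treated density × s. Compare that with your controls, allowing for uncertainty in s, and report the raw values and s alongside it.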